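# Deglycosylated antibody is not a safe zero with primary effectors

In antibody-dependent cellular cytotoxicity assays with primary human CD56+ cells and HER2-rich targets, a deglycosylated trastuzumab preparation can still trigger killing at high doses. Near 1 µg/ml, lysis can reach roughly 40% of the parent antibody's maximum, counting natural killing in both. Subtracting that signal as background would understate the parent's activity. The same material can apparently look silent in FcγRIIIa-binding and NK92 assays, and primary cells respond to far lower trastuzumab doses than NK92 cells do.

1. Use effectors plus targets without antibody as your baseline. Subtract their lysis from every curve, so that you do not discard antibody-driven killing.
2. Use isolated CD56+ cells, rested for 18 hours, at five per target for 2.5–3 hours. Their lysis varies less between donors than that of whole mononuclear cells.
3. Titrate the deglycosylated antibody beside the parent within each donor. Duplicate tenfold steps from 0.0001 to 1,000 ng/ml are workable, though not shown to be better than other designs.
4. If the deglycosylated curve has no plateau, report its top-dose lysis, because its fitted EC50 is unreliable.

One possible, untested explanation is that many weak Fc-receptor contacts on a coated target together trigger killing. Another is leftover glycosylated antibody, in which case a cleaner lot might be silent. A few hundredths of a percent could in principle suffice, so a less sensitive purity test cannot exclude this.

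To use a lot as a negative control, first titrate it beside the parent up to your highest working dose, using your own targets and about three donors. Include no-antibody wells and antibody-treated targets without effectors. If the parent kills while the lot matches baseline in every donor, use the lot over that range. If its effector-dependent lysis exceeds baseline beyond replicate scatter, report it as active and validate another control, such as F(ab')2 fragments. This check shows whether the lot is active, but not why.

The effect is known for one trastuzumab preparation with BT474 targets and cryopreserved healthy-donor CD56+ cells, at doses up to 1 µg/ml. It is not established for other lots, antibodies or effectors, for low-antigen targets, or for genetically aglycosylated or Fc-silenced mutants.

A deglycosylated lot remains a valid negative control in NK92 or FcγRIIIa-binding assays where it is already shown to be inactive at your working doses, although it may still bind FcγRI. With primary cells, keep it as a negative control only at doses where it matches no-antibody wells while the parent kills, and always take your baseline from those wells.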